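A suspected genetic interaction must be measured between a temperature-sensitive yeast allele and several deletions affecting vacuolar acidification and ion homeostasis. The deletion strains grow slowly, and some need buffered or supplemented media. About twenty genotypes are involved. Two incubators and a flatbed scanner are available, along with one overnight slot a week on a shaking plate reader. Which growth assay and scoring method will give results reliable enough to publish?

Use scanned, quantitative spot assays, since one overnight reader run is too short for slow strains and covers only one temperature.

- Put wild type, both singles and the double on each plate, using three or four independent isolates, randomised positions and three separate days.
- Use one medium throughout, such as pH 5 YEPD. This lets glc7-12 and rsp5-1 grow at 37°C, so first test your allele with and without buffer. Suppression can help, since a dead single mutant would hide any further defect.
- Spot 4 µl of fivefold dilutions from OD 0.5 at 25°C and a semipermissive temperature piloted on that medium. Scan daily for five days.
- Measure background-subtracted intensity in ImageJ at one unsaturated dilution and time, normalised to wild type.

Score the interaction as double-mutant fitness minus the product of the singles, with confidence intervals across isolates. Confirm key hits by plasmid rescue and, where growth allows, plate reader growth rates.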